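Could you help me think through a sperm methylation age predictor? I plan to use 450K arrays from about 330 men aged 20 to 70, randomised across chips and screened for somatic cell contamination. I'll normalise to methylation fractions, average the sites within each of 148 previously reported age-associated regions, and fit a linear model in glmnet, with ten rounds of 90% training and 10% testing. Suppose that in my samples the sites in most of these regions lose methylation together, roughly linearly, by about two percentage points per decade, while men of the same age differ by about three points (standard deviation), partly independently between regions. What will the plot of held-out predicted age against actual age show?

Averaging could discard information if sites within a region behaved differently, but yours lose methylation together, so it preserves the trend while reducing measurement noise. One region alone gives an error of roughly 15 years (three points divided by 0.2 points per year). Combining many regions cancels much of their independent variation, leaving mainly the shared part, and 330 men are enough for this penalised fit.

Held-out predictions should therefore rise roughly linearly with actual age and cluster around the diagonal. As a rough estimate, errors will be several years, depending on how much variation the regions share, with the youngest men predicted slightly too old and the oldest slightly too young.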